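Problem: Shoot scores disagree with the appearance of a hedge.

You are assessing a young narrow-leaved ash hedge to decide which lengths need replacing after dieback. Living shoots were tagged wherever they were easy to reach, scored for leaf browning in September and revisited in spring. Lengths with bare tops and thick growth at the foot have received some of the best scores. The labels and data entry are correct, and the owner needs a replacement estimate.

Check whether those tags are on vigorous collar sprouts. These can suffer much less necrosis and mortality than ordinary shoots on susceptible plants, so averaging them in can disguise the worst lengths. Report shoots with more than 20 leaves separately, and recalculate from ordinary branch shoots. Where none remain, judge the plant by its crown dieback. The pattern rests on limited observations of common ash, so test it and the cutoff by plotting both scores against leaf count and origin within each length. Healthy sprouts do not establish lasting recovery.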